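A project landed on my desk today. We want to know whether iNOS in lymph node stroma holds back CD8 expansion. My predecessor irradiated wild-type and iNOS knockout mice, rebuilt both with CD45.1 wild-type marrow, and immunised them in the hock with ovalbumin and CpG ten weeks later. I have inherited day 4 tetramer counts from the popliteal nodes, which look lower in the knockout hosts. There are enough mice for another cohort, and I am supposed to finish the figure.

The usual move is to compare tetramer counts between hosts and call the difference expansion, but counts also reflect recruitment, death and exit. Inflamed nodes swell by trapping circulating lymphocytes, precursors included. Irradiated iNOS-deficient hosts can fail at this even though intact knockouts swell normally. A gene that suppresses expansion could then appear to support it.

Here is what I need to do.

1. I will repeat both chimeras beside unirradiated mice of both genotypes. If possible, I will also give both hosts knockout marrow, since knockout-into-knockout animals show whether the intact phenotype survives transplantation.
2. Every group gets immunised and unimmunised animals. Without its own baseline, I cannot tell whether a group's nodes swelled.
3. I will pilot a harvest that precedes effector exit, then sample blood and spleen later.
4. From the same nodes in every mouse, I will record total cells, bystander lymphocytes, and tetramer-positive number and frequency.
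5. Before looking at specific cells, I will divide immunised by unimmunised geometric mean cellularity within each group, then repeat with bystanders alone. This is the deciding step. A ratio near one while controls swell means trapping failed. I will compare groups through the group-by-immunisation interaction on log counts, with confidence intervals.
6. Only with comparable trapping will I read counts as expansion. An increase in knockout hosts matching intact knockouts would support suppression by radioresistant cells, which include some leukocytes.

If trapping fails, I will write "unresolved". Frequencies cannot repair unequal priming, and even equal counts could conceal opposing effects. I would then consider stromal conditional deletion without irradiation, or coculture with fixed T cell and dendritic cell numbers, which may overstate suppression.

The evidence for this defect is thin, and impaired vasodilation is only a proposed cause, so my own controls must decide. Even with normal swelling, I still need the comparison with intact mice.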